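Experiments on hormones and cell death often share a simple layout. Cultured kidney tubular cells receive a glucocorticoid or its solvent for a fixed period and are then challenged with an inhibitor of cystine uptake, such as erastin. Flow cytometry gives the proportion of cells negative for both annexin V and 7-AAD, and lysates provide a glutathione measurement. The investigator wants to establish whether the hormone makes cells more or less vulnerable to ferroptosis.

A verdict drawn from one harvest can give the wrong direction for the rest of the exposure. Dexamethasone can increase death at around 16 hours yet leave fewer cells dead than vehicle at around 24. Low glutathione seems to confirm the early verdict, but the steroid also raises ferritin through its receptor and reduces labile iron, which probably matters more later.

Hold pretreatment constant and harvest from the first deaths until most controls have died. For each replicate and harvest, calculate R as the viable fraction with steroid and inducer divided by that with vehicle and inducer. Values below 1 mean sensitization, and values above 1 mean protection. Reversal requires both, supported by a treatment-by-time interaction.

Confirm late protection by LDH release and C11-BODIPY oxidation, and verify rescue by ferrostatin-1 and deferoxamine. Measure ferritin heavy chain and labile iron beside glutathione in both phases, including cultures given only steroid. Ferritin alone cannot demonstrate protection, since it can rise while cells are still sensitized.

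This behavior is known from a single line, and its mechanism is unproven. Establish the timing locally, and test whether restoring iron removes protection.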